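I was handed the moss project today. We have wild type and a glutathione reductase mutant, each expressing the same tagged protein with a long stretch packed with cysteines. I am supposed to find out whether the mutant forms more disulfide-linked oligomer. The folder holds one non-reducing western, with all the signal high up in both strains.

The natural first move is to repeat it with and without reductant. But what would I learn? Wild type is already all oligomer, so additional disulfides cannot raise its fraction, and total reduction would flatten both strains to monomer. I need the middle, where lightly tethered subunits should have let go.

I cannot assume that means a tiny dose. With this many cysteines, our usual 4% β-mercaptoethanol might itself be the middle. I will try 0, 1, 4, 10 and 30% final in SDS buffer, accepting that the spacing is a guess.

First I need reductant-free lysates blocked with N-ethylmaleimide, which might uncover enough monomer by itself. Failing that, I will pair the strains at each dose, with equal protein concentration, timing and heat, and transfer the wells too. My score will be oligomer/(monomer + dimer + oligomer).

Once wild type shows both forms clearly, I will lock that dose and repeat from new cultures. If the mutant stays higher across informative doses, I can claim greater resistance to reductant, though the fraction inside living moss will remain unknown.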